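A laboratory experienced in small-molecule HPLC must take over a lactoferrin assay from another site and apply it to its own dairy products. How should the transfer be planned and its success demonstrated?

Run a comparative transfer on shared samples, then validate separately for any of your products that the original validation did not cover. Agreement between sites shows that you can run the method, but not that it suits a new matrix.

1. Obtain the procedure, validation report, example chromatograms and known pitfalls. Establish whether it measures native or total lactoferrin, since heparin clean-up largely misses heat-denatured protein.

2. Match the materials. Start with the same column type and reference standard lot, and correct identically for purity and moisture. Compare dwell volumes and adjust the initial hold if needed.

3. Train an analyst at the sending site, then do practice runs. Proteins need wide-pore columns, low-binding tubes and gentle mixing. Avoid acetonitrile precipitation and untested filters, and inject a blank after the top standard to check carryover.

4. Sign off acceptance criteria beforehand, based on the method's precision and your specifications. Reasonable starting points are injection RSD within 2%, repeatability within 5%, intermediate precision within 8%, recovery of 85 to 110% and site means within 10%.

5. Have both sites analyse three homogeneous lots spanning the range, with six independent preparations each, spread over three days and preferably two analysts. The 90% confidence interval for the difference should lie within your limits, because a nonsignificant t-test does not demonstrate equivalence.

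6. Validate each new product type with an unfortified sample and triplicate spikes at about 50, 100 and 150% of target, added before extraction. Confirm selectivity, quantification limit and extract stability. Include real processed product, since spikes can extract more easily. With heparin clean-up, recovery can differ between laboratories, especially for hydrolysed formula. If it is low, try a second extraction, then pH 6 phosphate with urea, salt, EDTA and Tween 20 to aid release and binding. Neither is certain to help, so recheck recovery and validate any change.

If the sites disagree, exchange standards and prepared extracts. Disagreement on those points to calibration or chromatography, while agreement points to sample preparation. If the sender cannot participate, revalidate fully and compare with an independent laboratory.

Close with an approved report naming the products covered, and keep plenty of one transfer powder in sealed portions for your routine control chart.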